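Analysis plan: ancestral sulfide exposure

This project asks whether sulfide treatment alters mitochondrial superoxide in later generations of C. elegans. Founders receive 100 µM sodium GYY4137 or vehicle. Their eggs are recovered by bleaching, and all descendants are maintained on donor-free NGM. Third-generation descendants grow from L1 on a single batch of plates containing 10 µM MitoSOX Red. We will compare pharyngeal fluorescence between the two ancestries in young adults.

Stain from L1 as planned and compare the groups directly. GYY4137 is a concern when it shares a plate with MitoSOX, because it can quench the probe and imitate a fall in superoxide. Here only the founders' plates contain donor, three generations before any dye is used. Both groups of descendants encounter the same working probe, so no compatibility test or change of staining schedule is needed.

Keep the dye plates dark at 20°C, and move young adults to plain seeded plates for one hour to clear the gut. Acquire images at fixed settings, with ancestry concealed from the operator. Measure the terminal pharyngeal bulb in raw images and subtract the autofluorescence of matched unstained animals. Average the worms within each independently founded line, and report the difference between ancestries with a confidence interval, using lines as replicates.

As in any MitoSOX experiment, measure membrane potential in parallel, since it governs uptake. Lower fluorescence with unchanged potential, supported by an independent redox readout, will be interpreted as evidence of lower mitochondrial superoxide.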